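**Signals with more than one source**

A quick brightening of a calcium indicator when a mouse starts running is easily read as pure neural activity. Yet through cleared skull, a calcium-insensitive protein can brighten too. Blood absorbs the light, and overlying vessels possibly constrict and let more through.

Similarly, fluorescence used to follow crosslinking in silk and tissue-matrix gels can read too low. The matrix has its own glow, which drops when the crosslinking reagents are added, possibly through oxidation. In both cases, the material affects the measured light in a way that an ordinary baseline misses.

*Worked case.*

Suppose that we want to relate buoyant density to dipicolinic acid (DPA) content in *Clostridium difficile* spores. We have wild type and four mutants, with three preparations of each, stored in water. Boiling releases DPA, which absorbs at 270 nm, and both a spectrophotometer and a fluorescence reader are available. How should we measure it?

Absorbance would report on the whole extract, with DPA corresponding to the calcium signal or the crosslinks, and nucleotides and proteins to the blood or matrix. Here the interference adds signal. Light, DPA-poor spores could therefore look full, erasing the relationship sought.

Mutants almost devoid of DPA can give high A270 even unboiled, so matching wild type against buffer proves little. No separate control strain will do, because this background varies between preparations. Divide every preparation into equal aliquots of about 2 × 10^7 spores in 1 ml. Boil one and keep one at 37°C for an hour, pellet, and record both absorbances and their difference. Confirm by terbium fluorescence on both supernatants, and plot the resulting DPA per spore against density.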